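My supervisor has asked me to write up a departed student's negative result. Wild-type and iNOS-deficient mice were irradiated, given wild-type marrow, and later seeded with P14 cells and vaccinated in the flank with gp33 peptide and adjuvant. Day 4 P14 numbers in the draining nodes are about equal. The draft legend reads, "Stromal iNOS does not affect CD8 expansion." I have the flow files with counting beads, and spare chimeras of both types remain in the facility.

Equal counts imply equal expansion only if similar numbers of precursors took part. I cannot assume that here. After irradiation, iNOS-deficient hosts may stop trapping lymphocytes in inflamed nodes, something I would never see in intact knockouts. Fewer recruits that each multiplied more could give this flat result. Support for the defect is modest and its mechanism is unproven, so I need to look in our own mice.

First, I will extract total and bystander lymphocyte counts from the old files. Small nodes in deficient hosts would be a clue, but I need resting nodes from the same kind of chimera to know whether they failed to enlarge.

Second, I will divide the spare chimeras between vaccine and saline, and do likewise with age-matched unirradiated mice of both genotypes. If we transplant again, I will put knockout marrow into both hosts too. The knockout-into-knockout group would tell me whether the procedure itself erases the phenotype.

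Third, I will confirm that day 4 precedes effector departure, then collect a fixed set of nodes for total cells, bystanders, P14 number and P14 frequency. Later blood and spleen samples will catch cells that have left.

Fourth, I will compute vaccine-to-saline ratios of geometric means within each group, for total cells and bystanders separately. I will compare them through the group-by-vaccination term in a model of log counts, with confidence intervals.

Only if those ratios agree will I read P14 numbers as expansion. Even then I must compare with the intact mice, because normal swelling does not make a chimera normal, and any host effect could involve radioresistant leukocytes.

If deficient hosts remain near one while the others enlarge, the legend must say that the stromal contribution could not be determined. Replotting percentages would not undo the different priming conditions. I would then suggest deleting the gene in stroma without irradiation, or a coculture with fixed T cell and dendritic cell inputs, although that can exaggerate inhibition.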